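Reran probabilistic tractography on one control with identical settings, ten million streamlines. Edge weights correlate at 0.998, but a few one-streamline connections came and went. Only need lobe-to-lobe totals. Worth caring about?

No, that's ordinary sampling noise. Probabilistic tractography draws random samples, so connections supported by one streamline will come and go between runs. With ten million streamlines, they contribute next to nothing to lobe-to-lobe totals, and you can use either run and carry on.

Since you already have both, sum each into lobes and note the percentage differences for a handy repeatability figure in your methods. Only a very sparsely connected lobe pair is likely to move noticeably.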